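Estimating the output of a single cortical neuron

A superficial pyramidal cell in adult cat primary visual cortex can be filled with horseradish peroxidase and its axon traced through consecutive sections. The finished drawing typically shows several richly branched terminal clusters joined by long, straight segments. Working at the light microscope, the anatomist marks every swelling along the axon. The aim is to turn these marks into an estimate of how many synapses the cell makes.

An axon can swell around synaptic vesicles or simply around mitochondria, and the fill shows both as beads. Within clusters, nearly every bead forms a synapse. On the straight linking segments, only about half do, while the rest hold mitochondria without vesicles. Counting one synapse per bead therefore inflates the linking contribution about 1.8-fold.

Tally the two compartments separately, then calculate synapses ≈ cluster swellings + 0.55 × linking swellings. The linking factor rests on limited evidence, so also report results for 0.4 and 0.7, and check it by serial electron microscopy where possible.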